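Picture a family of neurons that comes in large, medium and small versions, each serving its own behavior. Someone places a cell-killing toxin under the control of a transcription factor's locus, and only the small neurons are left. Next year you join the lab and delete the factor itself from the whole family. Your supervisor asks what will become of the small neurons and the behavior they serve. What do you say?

You may want to say that nothing happens. But a cell can express too weakly to be killed and still need what little factor it makes. So measure the RNA in normal cells, with knockout tissue as your blank. If small neurons have some, and size tracks expression, predict that all three types shrink, the smallest included. Then measure how accurately and reliably the animal performs, because the behavior will probably persist in weakened form. We know this from just one factor, so test the size of the effect in a pilot.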